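A quick look at a blot can suggest that the protein α2δ1 associates with one receptor subunit and shuns the rest. An antibody against a different part of α2δ1 reveals it in the supposedly empty lanes. The first antibody's site is possibly obscured by sugars.

Pseudomonas biofilm fibres likewise seem to carry no messenger RNA until gentle digestion loosens the DNA that keeps probes away from it. In both examples the molecule is there all along, and the blank reflects what the reagent can recognise.

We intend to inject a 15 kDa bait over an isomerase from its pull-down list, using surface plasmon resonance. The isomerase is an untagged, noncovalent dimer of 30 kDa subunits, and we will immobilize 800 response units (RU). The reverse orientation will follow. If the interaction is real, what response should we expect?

Predicting a response from the amount immobilized assumes that every site is open, and in a complex some may not be. Two open sites per dimer would give up to 400 RU. But if each subunit screens the other's site, as the DNA screens the RNA, expect almost nothing in either orientation. A bait that caught free subunits in lysate would seem to have no affinity.

Such monomer-only binding does occur, apparently at the dimer interface, though its frequency is unknown. This cover is held noncovalently, so try acid in place of digestion before rejecting the hit:

1. Couple with light activation, so that most dimers have one tether.
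2. After two negative orientations, pulse the isomerase with 10 mM glycine for 30–60 seconds, lowering the pH from 3 toward 2 as required.
3. Check that the immobilized signal levels off at half, about 400 RU.
4. Inject bait again at 0.05–25 µM, and an unrelated protein separately. Keep the hit if only bait binds, rising with concentration toward at most about 200 RU.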